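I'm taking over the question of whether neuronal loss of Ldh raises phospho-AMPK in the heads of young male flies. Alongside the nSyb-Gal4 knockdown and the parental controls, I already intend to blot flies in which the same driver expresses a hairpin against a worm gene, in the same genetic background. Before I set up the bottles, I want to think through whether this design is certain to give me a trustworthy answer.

It will do the job I'm adding it for. Driving a hairpin with nSyb-Gal4 pushes phospho-AMPK in these heads to about twice the driver-only level, or somewhat more, without any fly gene being targeted. The worm hairpin exposes that rise, which the parental controls miss. I don't need to know the mechanism for that comparison to work.

It can't guarantee a yes or no about Ldh, though. Lines differ, so I'll also drive two or three hairpins against unrelated genes to gauge the range, allowing that some could have real effects. All genotypes will be blotted together and normalized to tubulin.

If Ldh lands within that range, I won't have shown a role, and I won't have ruled one out, because a modest real effect could be hidden there. If it lands well above, the rise is probably specific to the gene.

I'll go ahead with the worm hairpin as my baseline. I'll credit Ldh only for a clear excess over the driven controls, and follow that up with an RNAi-resistant rescue.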